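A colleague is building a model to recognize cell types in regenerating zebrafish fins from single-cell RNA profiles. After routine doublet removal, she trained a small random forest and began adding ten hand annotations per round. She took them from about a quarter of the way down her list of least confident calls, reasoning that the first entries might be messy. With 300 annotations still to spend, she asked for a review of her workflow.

Take each batch from the very top of the list instead. Order unannotated cells by entropy, H = −Σ p log₂ p across the predicted classes, label the ten highest, and retrain before reordering. Her present rule samples near the 75th percentile, which on doublet-filtered data is liable to lose even to random selection, whereas the most uncertain cells usually beat it. Messy profiles can be inspected and dropped individually. The margin in fin tissue is unknown, so she should measure it against equally many random labels if an annotated reference is available.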